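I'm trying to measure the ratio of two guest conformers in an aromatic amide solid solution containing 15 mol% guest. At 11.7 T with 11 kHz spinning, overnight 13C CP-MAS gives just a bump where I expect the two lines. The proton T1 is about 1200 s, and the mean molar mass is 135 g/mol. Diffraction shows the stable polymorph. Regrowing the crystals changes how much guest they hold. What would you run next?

Dry-mill 200 mg with 3.2 mg of anhydrous CuCl2 (1.6 mol%) in a ball mill at 30 Hz for 30 minutes. Plain averaging gives you only a few dozen scans nightly, whereas paramagnetic copper can reduce T1 to about 1 s, allowing tens of thousands. No co-crystallization is needed, and the polymorph can survive. Evidence across compounds is thin, so check diffraction for shifted peaks, new phases or a halo. Then acquire at 1.3 times the new T1, fit both lines, and verify the ratio independently on unmilled material.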